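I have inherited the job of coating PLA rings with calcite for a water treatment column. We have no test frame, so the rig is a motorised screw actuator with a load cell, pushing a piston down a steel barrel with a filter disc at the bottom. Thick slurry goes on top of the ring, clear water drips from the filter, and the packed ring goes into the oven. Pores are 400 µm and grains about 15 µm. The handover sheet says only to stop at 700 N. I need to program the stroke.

That filter makes this a draining mould, so force alone is an incomplete instruction. If I creep down at a few mm/min, I could reach 700 N with nearly bare rings, probably because the slurry dewaters before entering. I'll program 150 mm/min with no slow final approach, confirm on a spare that the peak stays below yield, and trigger the stop earlier if it overshoots. The evidence for that speed is preliminary and my filter may drain differently, so I'll vary speed alone and settle where weight gain stops rising.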